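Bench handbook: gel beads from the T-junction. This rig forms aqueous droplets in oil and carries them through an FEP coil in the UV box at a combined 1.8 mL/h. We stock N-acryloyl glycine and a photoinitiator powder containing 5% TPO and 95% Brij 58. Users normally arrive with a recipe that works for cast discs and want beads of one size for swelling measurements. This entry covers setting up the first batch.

A quick run with the disc recipe may give uneven beads and wrongly suggest a faulty junction. Even 0.1 wt% powder can supply enough surfactant to weaken the oil–water tension and cause jetting.

1. Reduce the powder in tenfold steps and adopt the lowest level that reliably gels by photorheology, because this matters most for uniformity. Without a screen, use 0.001 wt%: each gram of precursor gets 10 mg of a stock made from 10 mg of powder and 10 g of water.
2. Use 25 wt% monomer near pH 3, without calcium. Dilution and higher pH delay gelation, while calcium encourages satellite drops.
3. Illuminate at least 0.6 mL of coil, giving 20 minutes, and allow no less than ten film gel times. Long exposure lets so little initiator suffice.
4. Adjust the flows until drops detach regularly, then measure about 100 beads in oil, aiming for a CV below 10%. Check FTIR conversion too, since these defaults come from a different geometry.
5. Treat cloudy beads with more exposure first, because extra powder brings extra surfactant.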